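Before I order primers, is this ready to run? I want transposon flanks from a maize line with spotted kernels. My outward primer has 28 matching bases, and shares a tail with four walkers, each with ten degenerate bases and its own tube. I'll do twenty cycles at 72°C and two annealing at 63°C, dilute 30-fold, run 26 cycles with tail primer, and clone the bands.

The point to examine is that your final amplification can't tell good molecules from bad, so any selection has to happen earlier. It can come from unequal hurdles. If few molecules clear a hurdle once, hardly any clear it twice, however many line up to try.

Your hurdle is getting a very dilute walker variant to prime during those two cooler cycles. Copies running out of the transposon face it once, and the rest of the maize genome faces it twice. That account is inferred, but it probably explains why a design that looks hopeless from site numbers works, and why adding ligation or nested primers would usually waste your time.

So yes, order them, and expect the discrete bands to be junctions. Just add two first-round controls, one lacking the walker and one lacking the outward primer, and reamplify both. Faint smears there are normal, but distinct bands should be confined to the complete reaction. Treat the count of 63°C cycles as your main adjustment, keeping it within one to three and lowering it if the walker-only control fills up.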